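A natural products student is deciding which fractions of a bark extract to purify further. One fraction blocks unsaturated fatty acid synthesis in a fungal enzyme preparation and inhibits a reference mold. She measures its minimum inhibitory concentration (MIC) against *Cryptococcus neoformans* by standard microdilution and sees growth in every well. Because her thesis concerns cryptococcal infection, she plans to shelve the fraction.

**1. Why is shelving it premature?**

Standard plates grow in air, with about 0.04% CO2. Tissue contains roughly 5%, which remodels cryptococcal membranes and can increase sensitivity to lipid synthesis inhibitors.

**2. What should she run?**

She should inoculate two identical buffered dilution plates, including drug-free wells, and incubate them at 35°C for 72 hours, one in air and one under 5% CO2. Few compounds have been examined this way, so she must check directly.

**3. Which result would change her plan?**

A repeatable MIC drop of fourfold or more in CO2, approaching the mold's MIC, would justify purification.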